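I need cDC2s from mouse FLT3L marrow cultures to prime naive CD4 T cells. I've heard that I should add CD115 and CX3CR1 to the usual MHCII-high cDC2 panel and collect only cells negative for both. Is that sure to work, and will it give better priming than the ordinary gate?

It is a workable way to get cDC2s that prime CD4 cells well, but it hasn't been shown to beat the unsplit gate. It removes CD115+ CX3CR1+ DC-lineage precursors, which can fill half the gate and which capture more antigen while priming poorly.

Stain an unstimulated culture on day 8–9. If double-positives are rare, confirm that both antibodies stain fresh marrow monocytes and keep your gate. If they're abundant, compare OT-II priming and survival across double-positive, double-negative and unsplit cells. If you have no time for that, sort the double-negatives.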